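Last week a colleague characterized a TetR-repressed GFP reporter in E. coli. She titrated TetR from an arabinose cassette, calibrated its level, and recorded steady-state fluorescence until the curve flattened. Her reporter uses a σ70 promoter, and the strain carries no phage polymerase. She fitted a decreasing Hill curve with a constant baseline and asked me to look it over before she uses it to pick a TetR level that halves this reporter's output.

Her fit is appropriate. A constant baseline misleads when it is carried between T7-family cores or polymerase levels, because those promoters keep a leak that extra repressor cannot remove. That leak equals an operator-specific coefficient times polymerase level divided by the core's activation constant. Here the host polymerase transcribes a single σ70 promoter, and she is interpolating within its measured curve, so there is no phage polymerase drive to rescale. She should inspect the residuals on a log scale, then read off the TetR level at which fitted output halves.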